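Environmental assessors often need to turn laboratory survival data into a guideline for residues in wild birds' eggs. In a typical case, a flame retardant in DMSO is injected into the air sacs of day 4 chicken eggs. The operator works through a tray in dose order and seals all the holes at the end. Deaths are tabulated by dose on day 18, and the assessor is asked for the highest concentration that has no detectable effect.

A threshold calculated directly from this table confounds dose with waiting time. The first eggs injected stood upright longest, and even several minutes upright reportedly raises mortality. If those were the controls, their extra deaths could conceal toxicity and make the guideline too lenient. The suspected mechanism is that the early embryo floats immediately beneath the solvent.

Suitable data come from completing one egg at a time. The operator delivers 20 µl onto the inner shell membrane without puncturing it, closes the hole with ready-melted paraffin, and places the egg horizontally at once, before handling another. Incubation continues in that position. Eggs are randomised and doses interleaved.

Because the penalty is known only from practical experience, it cannot be subtracted from existing results, and the dosing should be repeated. A preliminary comparison of vehicle and uninjected eggs checks the technique, with losses of roughly a tenth or less a reasonable target. Plasma or tissue concentrations should also be measured at each dose before any dose is accepted as having no effect.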